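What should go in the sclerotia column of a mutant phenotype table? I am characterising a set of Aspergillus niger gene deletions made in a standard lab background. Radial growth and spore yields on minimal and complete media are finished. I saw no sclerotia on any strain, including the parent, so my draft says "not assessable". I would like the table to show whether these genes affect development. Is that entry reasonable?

You can score that column, but it needs another set of plates. Your parent hardly ever makes sclerotia on routine agar, which conceals any defect, yet it can make plenty when exposed to Triton X-100.

Use malt extract agar with 10 mL of the detergent per litre (1% v/v). Do not just supplement your two current media, because induction fails on both. Spread 100 µL of a suspension at 250 conidia/mL, giving about 25 per plate, and keep the plates at 30°C. Pour a detergent-free set too, to catch mutants that need no induction.

After six days, search the colony edges with a stereomicroscope and calculate sclerotia per well-separated colony. Revisit on day 14 for latecomers. Note colony size, since detergent sensitivity can pass for a developmental defect.

Responses vary and the evidence is only qualitative, so run the parent alongside on the same batch about three times. If it stays blank, try 0, 0.05, 0.1, 0.5 and 1% Triton, plus potato dextrose agar as a second base, before interpreting any mutant. Head the column "Triton-induced sclerotia".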